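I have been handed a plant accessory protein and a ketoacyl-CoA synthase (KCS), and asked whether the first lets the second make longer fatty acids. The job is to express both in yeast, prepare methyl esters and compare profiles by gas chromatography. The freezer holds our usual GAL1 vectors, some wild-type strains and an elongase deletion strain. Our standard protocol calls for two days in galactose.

What would I conclude if the peaks grew but no longer one appeared? I would be tempted to write "affects quantity only", yet that could reflect how I grew the yeast. A pair can stall at the host's own limit under galactose induction and add two more carbons under another regime.

So I will start with both genes behind constitutive GPD on high-copy plasmids, in selective glucose medium at 30°C for 72 hours. It is unknown whether promoter, sugar or time matters, so I will adopt all three. The support comes from maize proteins, and galactose can work for Arabidopsis pairs, so this is only a starting point.

I should check that my KCS is close to CER6. The host will be a wild-type diploid, since deletion haploids can miss extension despite expressing the genes.

I need empty-vector and both single-gene controls, plus standards showing that traces of 30:0 and longer are detectable. I will score amount and length separately, and confirm any longer product unique to the pair in a second diploid. Any ceiling stays provisional until I have varied regime and host.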